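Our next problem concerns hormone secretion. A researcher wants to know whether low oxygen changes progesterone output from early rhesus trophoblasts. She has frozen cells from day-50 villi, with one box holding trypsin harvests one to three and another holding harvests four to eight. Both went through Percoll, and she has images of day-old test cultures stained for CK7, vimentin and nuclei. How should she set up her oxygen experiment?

She should start with the second box. Late harvests sound likely to be stromal, but after Percoll and plating they can supply far more trophoblasts, at much higher purity. Early harvests may be dominated by unidentified cells expressing both markers, so a hormone response there could not safely be credited to trophoblasts. Since this pattern has had little independent testing, she should confirm it in her images: divide CK7-positive, vimentin-negative cells by all nuclei, and require ninety percent. Then she can split the qualifying cells between oxygen conditions.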